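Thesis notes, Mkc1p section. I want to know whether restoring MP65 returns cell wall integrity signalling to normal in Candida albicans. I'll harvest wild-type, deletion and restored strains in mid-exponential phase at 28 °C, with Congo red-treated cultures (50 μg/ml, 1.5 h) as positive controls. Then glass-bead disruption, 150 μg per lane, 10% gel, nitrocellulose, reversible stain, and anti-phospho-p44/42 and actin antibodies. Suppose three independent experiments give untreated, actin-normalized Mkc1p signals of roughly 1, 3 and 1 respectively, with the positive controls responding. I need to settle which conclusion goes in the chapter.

The antibody recognizes the phosphorylated activation loop of Mkc1p, so the ratio to actin measures how much activated kinase is present per amount of cell material. It also detects Cek1p, but the two should separate on a 10% gel, with Mkc1p at about 59 kDa and Cek1p at about 49 kDa. The Congo red response supports the assignment and shows that phosphorylation survives extraction.

The main question is whether the mutant merely contains more Mkc1p, which actin cannot reveal. To explain the whole result, total Mkc1p would have to triple with no change in the fraction phosphorylated, then fall back on restoration. Some increase is plausible, since cell integrity pathways can promote expression of their own kinase. That would itself be a consequence of signalling, however, and the cells would still contain three times as much activated Mkc1p. A pathway-independent tripling is much less likely than a stress response to losing a cell wall protein. Total abundance therefore matters for a claim about the fraction phosphorylated, but scarcely affects the conclusion about rescue.

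Handling can also activate this pathway, but it would have to do so selectively in the deletion strain in all three experiments. With rapid, identical harvesting, that is an unlikely explanation, and the low wild-type and restored signals argue against general activation during preparation.

The chapter can conclude that deleting MP65 raises basal phosphorylated Mkc1p about threefold and that restoring the gene returns it to the wild-type level, supporting constitutive activation of cell wall integrity signalling in the mutant and its reversal by complementation. Label the quantity as phospho-Mkc1p relative to actin, and specify unstressed, mid-exponential growth at 28 °C.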